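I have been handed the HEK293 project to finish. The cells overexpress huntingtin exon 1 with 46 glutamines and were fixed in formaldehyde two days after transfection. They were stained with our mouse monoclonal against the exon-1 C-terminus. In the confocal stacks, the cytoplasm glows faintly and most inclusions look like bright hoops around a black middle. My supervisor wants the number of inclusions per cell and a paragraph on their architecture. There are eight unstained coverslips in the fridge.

My first thought is to write that the middle is packed too tightly for IgG. But these stacks only show where one clone binds. A second monoclonal, even against the same proline-rich domain, can fill the very inclusions that the first outlines. I need a co-stain before I describe or count anything.

1. I will confirm our exact epitope. Clones against the C-terminus or the mixed segment between the proline repeats tend to show rims and diffuse protein. Clones against the pure repeats can show interiors, though they miss some inclusions.
2. I will pair our antibody with a proline-repeat antibody from another host on the spare coverslips, alongside untransfected cells. I will skip retrieval, which could change the difference I am looking for.
3. I will try several repeat clones. Their performance varies with glutamine length and material, so one failure would tell me little.
4. I will draw a line through each inclusion's center and compare the two intensity profiles. Anything visible in either channel gets counted, then scored as ringed, filled or unlabeled for each antibody.

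If the new antibody fills our hoops, general IgG exclusion is unlikely, and I can write that rim and core differ in epitope availability. If every clone gives hoops, I cannot separate poor penetration from masking or epitope loss. A fluorescent tag could show protein in the middle, but would not tell me whether antibodies get there.

Our current stain may also undercount. There is no established correction, so I will check how many inclusions appear only in the second channel. I will not convert brightness into protein amount or claim a special fold, since closely spaced epitopes probably let both antibody arms bind. The evidence behind these patterns is largely qualitative, and my paragraph should leave their cause and any link to toxicity open.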